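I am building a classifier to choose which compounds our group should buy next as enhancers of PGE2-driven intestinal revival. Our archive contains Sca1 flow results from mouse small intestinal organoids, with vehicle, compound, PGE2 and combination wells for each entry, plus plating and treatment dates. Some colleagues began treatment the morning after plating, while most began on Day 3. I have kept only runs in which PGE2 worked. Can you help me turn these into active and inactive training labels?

Calculate culture age at first compound addition before assigning any labels. Spontaneous YAP activity lasts around 72 hours after plating, and compounds that depend on it can be active on Day 1 yet silent on Day 3. Your quality filter retains those false negatives because PGE2 works at both ages. The model could end up learning which colleague tested which chemistry.

Score each biological replicate as combination − PGE2 − compound + vehicle, using Sca1+ percentages among live cells. Label reproducibly positive compounds active, retaining their dosing day. Accept early negatives provisionally, with most confidence where a reference enhancer worked. Mark late-only negatives as "early response unknown" and withhold them from training.

Ask the lab to repeat those at their original concentrations, with compound on Day 1, fresh treatment with or without PGE2 on Day 2, and flow on Day 3. They should include same-age controls and 500 µM melatonin.

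I cannot predict how many labels will change, since this dependence is documented for one high-dose compound. Testing a subset at both ages with matched exposures will help you judge.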